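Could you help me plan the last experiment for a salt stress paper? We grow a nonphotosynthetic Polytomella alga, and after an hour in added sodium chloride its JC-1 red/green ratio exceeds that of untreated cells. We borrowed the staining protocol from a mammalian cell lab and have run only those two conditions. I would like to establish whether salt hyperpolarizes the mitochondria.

Spend that experiment finding out what depolarization looks like in your alga. A higher ratio conventionally means greater potential, but in another alga, Prototheca wickerhamii, the depolarizing agent CCCP can push the ratio upward. That is a narrowly documented effect, and you should not assume Polytomella shares it. Your present samples simply cannot tell you.

1. Prepare untreated cells, salted cells, a CCCP concentration series and its solvent control under identical staining conditions. Include dye-free aliquots.
2. Subtract background, look at both channels, and divide each sample's red/green ratio by that of its matched control.
3. Let CCCP decide how you proceed. If its value falls well under 1, provisionally read the salt response as hyperpolarization. If it stays level or climbs, report at most a possible mitochondrial disturbance of unknown direction. Resembling CCCP would not prove that salt depolarizes.
4. Check membrane integrity and oxidation after the same exposure. Leaky cells may stain differently, while oxidation only makes mitochondrial involvement more plausible.
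5. Before publishing a direction, confirm it using another potential-sensitive dye that responds properly to an uncoupler.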